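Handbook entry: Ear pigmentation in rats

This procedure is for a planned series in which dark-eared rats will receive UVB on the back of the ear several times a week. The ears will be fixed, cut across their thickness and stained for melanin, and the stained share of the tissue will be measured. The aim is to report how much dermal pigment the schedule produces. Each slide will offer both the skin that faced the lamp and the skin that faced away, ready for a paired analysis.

The proposed pairing takes its reference from inside a thin, treated organ. In young female C57BL/6J mice given broadband UVB on the dorsal ear at 60 mJ/cm² daily for 28 days, dermal melanin increases on that face and falls below unirradiated levels on the other. A paired difference adds the fall to the rise and overstates the gain. Whether rats on this schedule respond alike is not established, so the procedure includes a check.

1. Assign matched rats to an unirradiated group at the outset. They supply the untreated value. Finding that the two faces match before treatment cannot replace them, because a reference can shift once exposure begins.

2. Give both groups the same depilation and anaesthesia, so that UVB is the only planned difference.

3. Record the orientation of each ear and stain the groups together. Otherwise a difference between staining runs could pass for a treatment effect.

4. Measure stained area fraction in four regions: dorsal dermis, dorsal epidermis, ventral dermis and ventral epidermis. Keep the layers apart, since in the mice the shaded epidermis shows no detectable change while the dermis beneath it falls.

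5. Subtract the control dorsal dermal mean from the irradiated dorsal dermal mean. This is the increase on the exposed face, and it holds whatever the other face does.

6. Make the same comparison for the ventral dermis. A lower value in irradiated rats means that a within-ear reference inflates the result in this setup. Compare the epidermis face by face as well.

7. Add the two faces for each layer in each animal, and compare these totals between groups. A rise on one face can be offset by a fall on the other.

Report the change on each face against the unirradiated rats, and claim a net dermal gain only when the totals support it.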